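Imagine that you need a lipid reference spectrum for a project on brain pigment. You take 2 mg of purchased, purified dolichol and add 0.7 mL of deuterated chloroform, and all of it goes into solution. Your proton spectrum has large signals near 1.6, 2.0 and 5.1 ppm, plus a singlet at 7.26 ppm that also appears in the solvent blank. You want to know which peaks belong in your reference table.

A hasty table would list that singlet as an aromatic component of the sample. It is residual protonated chloroform, and the ordinary blank is enough to catch it.

Now, some of you will remember that a blank is insufficient for neuromelanin itself. Think about why. Only around 5% of that pigment dissolves in DMSO, so small amounts of loosely associated material carried by the solid become conspicuous in the first extract. An aromatic peak at 7.2 ppm can be missing from the blank and still not belong to melanin. There, you extract the same pellet repeatedly and measure diffusion before assigning peaks.

But look at our vial. The whole sample dissolved. The solution has the composition of the purified material, and nothing has been enriched by leaving the bulk behind. We can proceed in the usual way.

First, make sure the sample and blank came from the same bottle of solvent and were recorded under matching conditions. With milligrams in solution, a routine acquisition will do, without water suppression. Allow enough relaxation time if you intend to integrate.

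Second, phase the spectrum, correct the baseline, and reference the residual chloroform to 7.26 ppm.

Third, mark the signals shared with the blank. Take care near 1.56 ppm, where water in chloroform can overlap your lipid signals and inflate their area.

Fourth, assign the major remaining peaks. Those around 1.6 to 1.7 ppm are methyl protons, those near 2.0 ppm are methylene protons, and the one near 5.1 ppm comes from olefinic protons.

Fifth, integrate those three regions. You should find approximately three to four to one, with small departures caused by the chain ends.

Finally, enter the shifts in your table together with the solvent and temperature, since values will move slightly in DMSO. One sample spectrum and one blank have answered the question.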